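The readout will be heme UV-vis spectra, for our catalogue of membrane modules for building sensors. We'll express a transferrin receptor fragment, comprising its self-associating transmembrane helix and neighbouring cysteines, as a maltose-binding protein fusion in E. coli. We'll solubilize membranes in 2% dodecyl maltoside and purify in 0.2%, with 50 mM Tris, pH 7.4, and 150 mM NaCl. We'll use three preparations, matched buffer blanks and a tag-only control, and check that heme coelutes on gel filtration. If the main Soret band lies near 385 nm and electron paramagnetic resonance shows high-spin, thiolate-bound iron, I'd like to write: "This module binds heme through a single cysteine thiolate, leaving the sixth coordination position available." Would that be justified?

A Soret band near 385 nm could come from free heme in detergent, and heme-loaded micelles could coelute with the fusion. But neither would explain a thiolate-type EPR signal, and the tag-only control covers binding to maltose-binding protein. Two axial thiolates should give low-spin ferric heme with a split Soret band, so the proposed spectra would support a single thiolate in this sample.

The catalogue entry, though, describes a module that people will put in membranes. Would it be in the same state there? The helix self-associates, so a dimer could bring two cysteines to one iron, one from each subunit. A bilayer concentrates and aligns helices, whereas excess detergent can separate them.

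Dodecyl maltoside at 0.2% is about 4 mM, over twenty times its critical micelle concentration. At roughly 130 molecules per micelle, that gives about 30 µM micelles. If I record spectra at 5 to 10 µM protein, micelles outnumber helices severalfold, and a modestly stable dimer could come apart. The sixth position might then be empty because purification removed the partner that fills it.

Would my controls reveal that? All three preparations share the same detergent conditions, and the tag alone lacks the helix. Heme would coelute with either monomer or dimer, and the micelle obscures their sizes. EPR uses more protein, but spin concentration can also concentrate micelles, so agreement between the methods would not settle it. I don't know that a second thiolate binds, but nothing here excludes it, and the open site is exactly what a sensor builder would rely on.

The sentence would therefore not yet be justified. I would write, "In 0.2% dodecyl maltoside, the fusion binds high-spin heme, consistent with a single cysteine thiolate ligand." Before listing an available sixth position, I would reconstitute the fusion into liposomes and repeat both spectra. A split Soret near 370 and 450 nm with low-spin EPR would indicate bis-thiolate binding, while a persistent high-spin thiolate signature would support the original wording.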